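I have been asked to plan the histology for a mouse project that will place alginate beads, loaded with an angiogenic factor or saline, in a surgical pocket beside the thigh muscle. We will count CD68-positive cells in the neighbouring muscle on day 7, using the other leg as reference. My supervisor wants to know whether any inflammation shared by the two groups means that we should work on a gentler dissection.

Gentler dissection is the right target only if dissection brings the cells in. Every operated leg here also gets beads, and the other leg gets neither beads nor surgery, so I could not tell.

I remember that buffer-soaked collagen beside the rat spine draws more macrophages into nearby nerves and ganglia than the operation does alone. If they come to clear collagen, alginate could behave quite differently, but I would want to measure that. An injury marker is no shortcut, since early ATF-3 rises similarly with or without that sponge.

I need about five mice with the same pocket opened and closed empty. On day 7, I will count CD68-positive cells per muscle area in evenly spaced, coded sections, taking one mean per mouse. A clear excess with saline beads over empty pockets belongs to beads plus saline. Otherwise I will report none detected at that time and group size. Factor beads against saline beads will give the factor's effect.

I will request the empty-pocket mice before we change the dissection.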